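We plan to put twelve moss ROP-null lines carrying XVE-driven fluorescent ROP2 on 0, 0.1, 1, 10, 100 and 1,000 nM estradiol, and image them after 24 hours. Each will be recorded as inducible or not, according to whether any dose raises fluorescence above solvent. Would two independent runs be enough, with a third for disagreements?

Your doses are widely spaced, and wide spacing hides whatever happens between steps. That matters when the answer depends on where a transition falls. In ROP2 rescue, several developmental states can lie below 1 nM, only twofold apart, so this series could make different requirements look identical.

You, however, are recording only whether the signal rises at all. Your lines may well have narrow transitions, but skipping them cannot change that entry. The series also reaches 1 µM, which less responsive lines can need.

Keep the doses and do your two runs, using separately grown tissue. Hold the imaging settings constant, compare each line with its own solvent control, and repeat any that disagree.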